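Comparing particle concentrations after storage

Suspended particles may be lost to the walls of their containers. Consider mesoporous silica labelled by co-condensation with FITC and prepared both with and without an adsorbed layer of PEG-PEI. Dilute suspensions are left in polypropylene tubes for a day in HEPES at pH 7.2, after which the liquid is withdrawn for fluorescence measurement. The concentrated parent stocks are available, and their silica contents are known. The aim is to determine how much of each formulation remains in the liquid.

The signal from such a suspension arises from fluorescein held within the silica, and it depends on both the amount of dye and its immediate surroundings. Adsorbed PEG-PEI can reduce emission roughly 5- to 20-fold in neutral buffer. With a shared calibration, this dimming would be mistaken for heavy loss to the tube.

The direction is surprising, since a cationic surface might be expected to raise local pH. One proposed explanation is that PEI holds protons near the dye, although quenching by amines and dye loss remain possible. The polymer's added mass is much too small to account for it. Evidence for the range is limited, and other buffers or loadings may behave differently.

Begin by measuring relative brightness. Subject bare particles to the incubation and washes used for coating, and retain the supernatants from both preparations to test for escaped dye. Read the two at equal silica concentration, choosing one gain that accommodates a 20-fold difference. Then calculate R = (coated − blank)/(bare − blank).

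The next two operations matter most. First, prepare a standard series from each parent stock in the storage buffer, so that every sample is compared with material of the same dye content. Second, add NaOH to a final concentration of 1 M in all samples, standards and blanks, and rock them overnight. Dissolving the silica frees the dye into a uniform alkaline solution, where it emits strongly.

Read the digests together, with excitation near 490 nm and emission near 520 nm. For each formulation, concentration equals (signal − blank)/slope, using its own calibration line.

Finally, determine R for digests of equal silica concentration. Movement towards 1 indicates that the environment suppressed emission, while a lasting deficit suggests lost label. The assay measures total dye, including any that leaked during storage.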